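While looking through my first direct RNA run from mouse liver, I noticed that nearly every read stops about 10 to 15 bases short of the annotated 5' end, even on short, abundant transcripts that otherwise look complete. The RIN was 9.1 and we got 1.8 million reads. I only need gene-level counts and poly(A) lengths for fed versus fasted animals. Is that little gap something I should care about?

No, that gap is normal for direct RNA sequencing. RNA passes through the pore 3' end first, and when the motor protein lets go of the 5' end, the last 10 to 15 bases slip through too quickly to be read. Those reads are effectively full length, and neither gene counts nor poly(A) estimates will suffer.

For your comparison, I'd do the following:

1. Basecall with Dorado using --estimate-poly-a, which writes each tail length to the pt tag. Keep that tag through alignment and your POD5 files for reanalysis, and drop failed estimates.
2. Align with minimap2 using -ax splice -uf -k14, count with featureCounts in long-read mode, and test with DESeq2 or edgeR. Your depth suits moderately and highly expressed genes, though albumin and major urinary proteins will take a sizeable share.
3. Compare median tail lengths per gene per animal, requiring about 20 to 30 reads in each. Treat animals as the replicates, ideally four or more per group, and analyse mitochondrial transcripts separately because their tails are shorter and regulated differently.

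Prepare every sample the same way, since oligo(dT) selection can favour longer tails. Collect both groups at the same time of day too, because liver expression and some tail lengths are strongly circadian.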